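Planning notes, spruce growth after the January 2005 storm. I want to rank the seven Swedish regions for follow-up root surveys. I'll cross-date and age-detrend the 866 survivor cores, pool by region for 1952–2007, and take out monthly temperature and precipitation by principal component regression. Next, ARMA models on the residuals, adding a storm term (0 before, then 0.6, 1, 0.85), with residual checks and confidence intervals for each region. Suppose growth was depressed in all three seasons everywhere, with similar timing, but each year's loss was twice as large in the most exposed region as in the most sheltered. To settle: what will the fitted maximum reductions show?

I am borrowing intervention analysis, which suits long series with a stable baseline, a known event date and a specified response shape. These rings offer 53 pre-storm years and a sharp date, but only three response years, so I should check the assumed shape.

Could the weights distort the ranking? The coefficient is essentially a weighted summary of three losses. Doubling each loss doubles that summary, even with imperfect weights. Regions would need markedly different timing to escape this, and here timing is similar. Differing ARMA structures should shift the ratio only modestly.

Detrending also assumes that age trends are separable from disturbance, and a flexible curve could absorb a dip at the series' end. With a stiff age curve, three years in 56 have limited influence, and any absorption should be roughly proportional across regions.

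I expect fitted maximum reductions in all seven regions, with the most exposed showing about twice that of the most sheltered. Each maximum equals the storm coefficient and falls in 2006 by construction, so its absolute size depends somewhat on the weights. I would rank survivor growth losses by that coefficient, survey the most exposed region first, and treat closely spaced estimates as ties.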